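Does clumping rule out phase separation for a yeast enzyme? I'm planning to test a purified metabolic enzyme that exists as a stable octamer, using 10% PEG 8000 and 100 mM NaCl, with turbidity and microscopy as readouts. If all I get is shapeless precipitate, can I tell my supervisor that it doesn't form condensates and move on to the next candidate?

Not yet, because you would only have tested the octamer. The cyanobacterial protein IM30 also aggregates in that mixture, but makes droplets after urea or mutation breaks up its barrels. Your enzyme may differ, so treat 3 M urea as a starting dose. Without PEG or salt, use light scattering and circular dichroism to check that the subunits separate and their cores stay folded, titrating if needed. Keep that urea concentration in the final assay and judge shape by microscopy. Cross-check an assembly-defective mutant without urea, and then report to your supervisor.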